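Can a dead enzyme still get results?

Cell biologists tether an enzyme to a short-lived fluorescent protein so that it strips off the tags marking that protein for destruction. The cells brighten. With a tight tether, however, they brighten even when the enzyme is disabled, possibly because it acts as a shield.

Leaf beetle larvae lacking a digestive enzyme survive better when fed a replacement. Yet boiled enzyme helps somewhat too, probably as an easily reached meal. In both cases, comparing something with nothing flatters the chemistry, because simply being there has effects.

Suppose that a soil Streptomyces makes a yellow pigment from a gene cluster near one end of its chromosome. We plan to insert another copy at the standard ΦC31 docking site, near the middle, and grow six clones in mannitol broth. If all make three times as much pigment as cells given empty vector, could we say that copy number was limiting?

This addition also brings more than its advertised property. The enzymes supplied bulk along with catalysis, and the cluster acquires a new address along with a higher count. Empty vector puts no pigment genes at that address, so any advantage of living there would be mistaken for dosage.

A single relocated cluster can match a two-copy strain, probably owing to its surroundings. Laboratories report mixed results, including no gain at all, so each strain needs checking.

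The useful control here keeps the genes working and restores the count to one. Delete the native cluster, put one verified copy at the docking site, and grow several clones alongside the others. Credit copy number only with the margin by which two copies beat that relocated one.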